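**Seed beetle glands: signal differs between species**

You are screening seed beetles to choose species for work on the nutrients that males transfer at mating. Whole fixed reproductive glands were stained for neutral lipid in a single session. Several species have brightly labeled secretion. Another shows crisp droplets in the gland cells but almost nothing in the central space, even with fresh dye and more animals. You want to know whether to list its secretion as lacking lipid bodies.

**Possible cause.** The bodies may be missing, or this beetle's gland wall may keep dye out. Permeability can differ between relatives processed identically. New animals bring the same wall, and labeled cells do not prove that dye passed beyond them. Evidence for this failure is limited and comes from fruit flies, so test your beetle directly.

**Remedy.**

1. List the species as unknown for now. Check that you used mature virgin males and a reasonable starting protocol, such as 4% paraformaldehyde for 20 minutes followed by an hour in LipidTox at 1:50 in PBS.
2. View glands, ideally alive, under bright-field and differential interference contrast (DIC). Crowded globules that failed to stain suggest exclusion, although appearance cannot identify lipid.
3. **Cut through the wall of additional glands and stain again. This is the deciding test.** Make sure in transmitted light that the secretion has not drained away, then image close to the cut. Treat a positive species the same way to confirm that its bodies withstand cutting. Do not substitute detergent or solvent, since either can remove lipid.
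4. Stain more opened glands with an unrelated dye, such as LysoTracker Deep Red at 1:100 for an hour. It is not specific for lipid, and you should confirm that it labels the bodies in your positive beetles.

**Interpretation.** Record presence if luminal bodies take up the neutral lipid dye in either preparation. Staining that appears only after cutting points to restricted access. Record "no detectable neutral lipid structures" when both dyes leave exposed secretion negative and DIC reveals nothing like the bodies of positive species. Polar or finely dispersed lipid could still be there. If the tests disagree, keep the species as unknown.

Report the intact, cut, DIC and second-dye observations, describing other material separately. Species that already stain clearly need cutting only when serving as controls.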